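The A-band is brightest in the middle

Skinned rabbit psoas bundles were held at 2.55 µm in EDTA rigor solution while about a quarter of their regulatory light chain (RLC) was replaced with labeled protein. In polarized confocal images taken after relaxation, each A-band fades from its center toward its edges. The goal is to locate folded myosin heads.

The usual first move is to interpret the bright center as a distinct conformation. However, rigor exchange tends to favor sites outside overlap, here the P-zone, apparently because access matters more than cross-bridge strain.

Not every lab finds this, so check by fitting uniform and zone-specific label densities, each convolved with your measured point spread function. Blur alone also dims the edges. Then assess folding from the intensity-normalized order parameter P2, calculated from the four polarization channels, and confirm that both density models give similar zonal values.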